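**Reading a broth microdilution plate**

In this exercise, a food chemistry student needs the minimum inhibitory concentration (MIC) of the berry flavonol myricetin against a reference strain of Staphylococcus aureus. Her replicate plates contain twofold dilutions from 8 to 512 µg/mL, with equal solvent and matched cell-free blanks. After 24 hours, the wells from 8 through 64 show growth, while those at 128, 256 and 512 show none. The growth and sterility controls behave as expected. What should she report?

She should report an MIC of 128 µg/mL, following the ordinary rule of taking the lowest concentration that reproducibly prevents growth.

Flavonol results need more care when only high concentrations have been tested, or when growth appears above an inhibitory well. Some of these compounds act over such a short interval that bacteria grow again at twice or four times the MIC. An isolated high dose can then make an active compound appear inactive.

Neither circumstance applies here. The student examined every doubling from 8 to 512 µg/mL, and inhibition, once reached, continued to the top of the series. There is no reversal to investigate, so hourly growth curves are unnecessary. She records the value with the strain, medium, tested range and incubation time. Although myricetin can kill at high concentrations, her optical readings establish only that growth was prevented.

Evidence for narrow windows is limited, and laboratories obtain different results even with the same flavonol. Anyone using another strain or compound should therefore check it with its own complete series.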